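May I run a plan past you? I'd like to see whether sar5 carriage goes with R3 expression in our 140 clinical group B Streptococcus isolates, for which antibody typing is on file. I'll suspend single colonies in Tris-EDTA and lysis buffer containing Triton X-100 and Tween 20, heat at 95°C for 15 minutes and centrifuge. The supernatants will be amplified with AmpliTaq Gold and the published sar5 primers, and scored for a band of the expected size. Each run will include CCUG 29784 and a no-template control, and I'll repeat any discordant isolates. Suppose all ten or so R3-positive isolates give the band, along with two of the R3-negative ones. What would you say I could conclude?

I'd say you could conclude that sar5 carriage is strongly associated with R3 expression in your collection. All ten or so R3-positive isolates would carry it, against only two of about 130 negatives, giving roughly 99% agreement.

Could the primers be amplifying something else from a crude lysate? It would have to be the right size, appear in every R3-positive isolate, and be missing from about 128 others of the same species prepared the same way. Stray priming on shared genomic sequence wouldn't give that pattern. With published primers, a matching band from the reference strain and clean no-template controls, I'm comfortable reading the band as sar5. Even if both unexpected positives were spurious, removing them would only tighten the association.

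If those two repeat, I'd report them as sar5-positive without detectable R3, which could reflect a silent, weakly expressed or disrupted gene. The overall result fits sar5 encoding R3, though carriage alone doesn't prove that, and it supports using the PCR as a marker for the antigen.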